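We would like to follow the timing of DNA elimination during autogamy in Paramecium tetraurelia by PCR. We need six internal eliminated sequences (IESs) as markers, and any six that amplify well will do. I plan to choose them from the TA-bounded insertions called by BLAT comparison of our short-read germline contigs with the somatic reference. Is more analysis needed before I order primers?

Your existing calls are enough. This kind of comparison leaves out a few percent of IESs, including some very closely spaced pairs, which matters when you need every site or want to claim that a locus has none. You need only six correct calls, and omissions elsewhere do not affect them.

Choose well-supported insertions with unique flanks. Place primers in those flanks so that excised and unexcised products differ clearly in size, and add an IES-internal primer for sensitive detection of the unexcised form. Check primer specificity as usual and place the order.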